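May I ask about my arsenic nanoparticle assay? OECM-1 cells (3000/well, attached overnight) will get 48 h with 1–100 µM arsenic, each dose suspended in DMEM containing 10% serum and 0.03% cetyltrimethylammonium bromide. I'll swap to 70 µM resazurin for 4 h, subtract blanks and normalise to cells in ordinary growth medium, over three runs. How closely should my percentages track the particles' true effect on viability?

The treated wells differ from the reference wells in two ingredients, arsenic and cetyltrimethylammonium bromide (CTAB), so their amounts need comparing. A concentration of 0.03% w/v is 0.3 g/L, which at 364 g/mol is about 820 µM CTAB. That is roughly eight times the highest arsenic concentration and 800 times the lowest. CTAB is a cationic detergent that disrupts membranes and mitochondria, and it typically kills cultured cells at roughly a few to a few tens of micromolar over this length of exposure.

Serum will bind some of it, but would need to remove around 99% to make it tolerable. Medium with 10% serum contains roughly 40 µM albumin. Even allowing ten detergent molecules per albumin leaves about 400 µM unbound. The particles, at no more than 7.5 µg/mL arsenic against 300 µg/mL CTAB, cannot adsorb much of the remainder. The cells should therefore lyse or detach within the first hours, and changing to resazurin at 48 h will reveal wells with almost no metabolic activity. Because the reference cells never meet CTAB, normalisation assigns all of that loss to the particles.

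The percentages will thus bear little relation to the particles' true effect. Expect values near zero at every dose, including 1 µM, reproducibly across all three runs. A CTAB-only control would expose the problem, but normalising to it would not rescue the assay, since those cells would also be dead. Remove the free CTAB by washing or ultrafiltration, or preferably use a tolerated dispersant such as albumin, then recheck dispersion and arsenic concentration. Any remaining vehicle should be equal across doses and shown to leave viability close to that in ordinary medium, which for CTAB may mean about 1 µM or less. The results can then be normalised to that matched vehicle control.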